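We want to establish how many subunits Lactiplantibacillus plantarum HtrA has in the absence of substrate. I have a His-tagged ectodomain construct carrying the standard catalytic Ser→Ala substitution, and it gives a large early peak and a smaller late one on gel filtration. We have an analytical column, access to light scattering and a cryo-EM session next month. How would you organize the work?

Your most important experiment needs one more construct, the wild type. An HtrA that is normally monomeric can purify largely as a hexamer once its catalytic serine is replaced. Retained host peptides and changes in the protein itself are both possible causes, so removing ligands cannot validate the mutant. The effect is documented for just one enzyme, and this comparison will show whether it applies to yours.

1. Revert the alanine to serine in your existing plasmid, preserving the tag and both ends.
2. Take both proteins through native nickel affinity and size exclusion, collecting every peak. Look for self-cleavage over time before assuming it is a problem, because weakly active ectodomains can be quite stable.
3. Verify full-length wild type by SDS-PAGE. In a separate aliquot, confirm that 10 µM enzyme cleaves 10 µM β-casein at 37°C.
4. Inject each protein onto the calibrated column at 10, 50 and 200 µM. A peak that moves earlier as the load rises suggests self-association. Repeat across roughly pH 6 to 9, as acid dissociates some HtrAs.
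5. Calculate apparent mass divided by sequence mass. A value a little above one fits a flexible monomer, which is entirely plausible for a Gram-positive ectodomain. Do not presume a trimer. Use multi-angle light scattering for doubtful values.
6. Rerun the early and late fractions individually. If they exchange slowly, their abundance may just reflect how the batch was made.
7. Base the assignment on intact, active wild type without substrate. Label any assembly unique to the variant as mutant-associated, and explore it through peptide mass spectrometry, refolding and substrate addition.
8. Use the microscope only for the architecture of large species. It will overlook most monomers and cannot tell you which form predominates.

If you cannot obtain intact wild type, mark the answer as provisional. In either case it describes the soluble ectodomain, and the anchored or substrate-bound enzyme may differ.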